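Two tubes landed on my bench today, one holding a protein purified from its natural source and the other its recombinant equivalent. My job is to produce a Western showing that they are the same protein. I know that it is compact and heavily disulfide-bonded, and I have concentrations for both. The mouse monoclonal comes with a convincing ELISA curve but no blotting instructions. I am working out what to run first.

I should run both proteins reduced and non-reduced, and let the natural one determine my protocol. My instinct is to spare the disulfides, but that ELISA curve doesn't tell me what the antibody needs on a membrane. Optimizing on the recombinant alone won't help either. With 1C4, unreduced recombinant Ara h 2 shows up, whereas the roasted-peanut form can stay invisible until reduced. That is just one unexplained case, and other antibodies lose binding on reduction, so I have to look.

I'll need two 4× buffers, each with 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol and a little bromophenol blue. Only one gets 300 mM DTT. I'll add 5 µL of buffer to 15 µL of sample, heat for ten minutes at 95 °C, and load 2 µg per well, leaving a gap between treatments. One gel goes into Coomassie and its twin gets transferred.

A correctly sized natural band under either treatment supports identity. If a lane stains and reacts with a polyclonal but not my monoclonal, I'll question epitope recognition before blaming the preparation.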